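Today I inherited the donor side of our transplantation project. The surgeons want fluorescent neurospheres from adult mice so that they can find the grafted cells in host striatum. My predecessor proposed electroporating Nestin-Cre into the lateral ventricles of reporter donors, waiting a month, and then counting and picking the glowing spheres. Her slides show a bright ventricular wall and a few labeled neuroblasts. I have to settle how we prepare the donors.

Electroporation from an adult mouse ventricle mostly marks ependymal-layer cells and essentially misses the cells that found spheres. Those few neuroblasts don't reassure me, since the marked population can make some neurons yet produces only transient clusters of 5-10 cells in culture. Extra donors, a different promoter or another month would probably still leave me nothing to graft. I will use tamoxifen-treated GFAP-CreERT2 reporter donors instead, accepting that deeper astrocytes also recombine. I'll start with about three, count only full-sized fluorescent spheres, and confirm that they passage before promising a surgery date.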